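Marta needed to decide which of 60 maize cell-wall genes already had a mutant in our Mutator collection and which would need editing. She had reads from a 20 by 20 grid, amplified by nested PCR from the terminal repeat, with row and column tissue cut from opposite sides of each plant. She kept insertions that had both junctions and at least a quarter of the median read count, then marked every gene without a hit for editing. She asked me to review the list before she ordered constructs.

The list probably includes genes for which we already hold mutants, because both filters discard real insertions. Each junction has its own repeat variant and flank, and small differences in amplification compound over the cycles. Counts can differ hundreds of times between insertions, and one end may be missing despite deep sequencing. A given insertion does behave similarly in different pools, so its appearance in both a row and a column is the evidence to use.

I would redo the calls as follows.

1. Keep reads that show the expected transposon bases beyond the primer and align starting near the junction.
2. Shift reverse-read starts eight bases left to allow for the nine-base duplication. Sum the two ends, and keep sites that have only one.
3. Allow up to four equally good alignments, choose each insertion's best-supported location, and flag ties.
4. Merge positions within about three bases only if they share pools.
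5. Multiply each count by the mean pool total divided by its own pool's total.
6. Replace the median-based cutoff with a low floor set from background counts in unrelated pools.
7. Call sites above that floor in exactly one row and one column, even if the two counts differ tenfold. Marta's sampling means that a somatic insertion should reach only one axis.
8. Label single-axis sites as probably somatic and ubiquitous sites as ancestral. Sites in several rows and columns are shared germinal insertions whose carriers need genotyping.

Row and column counts should correlate when plotted, and calls should spread evenly over the grid. Pools rich in single-axis sites suggest active transposition, so calls at their intersections need scrutiny. Marta should also measure how many two-axis calls are one-ended, since this varies by protocol.

She can then rebuild the gene list. Before dropping any construct, she should confirm that the corresponding insertion is inherited, including weak and one-ended ones.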